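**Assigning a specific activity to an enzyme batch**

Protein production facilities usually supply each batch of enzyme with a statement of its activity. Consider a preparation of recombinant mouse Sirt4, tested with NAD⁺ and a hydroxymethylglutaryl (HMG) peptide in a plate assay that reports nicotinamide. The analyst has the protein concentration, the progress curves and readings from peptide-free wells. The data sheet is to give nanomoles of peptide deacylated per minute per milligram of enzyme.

The plate measures NAD⁺ cleavage, which precedes acyl removal and need not lead to it. In the presence of HMG peptide, Sirt4 hydrolyzes much of the NAD⁺ it consumes while leaving the peptide modified. Expect an uncorrected activity to be around 2.5 times the true value. Peptide-free wells cannot compensate, because they lack the trigger for this side reaction. The assay must therefore be calibrated against the peptide itself.

1. Prepare the HMG reaction, a matching acetyl peptide reaction and a peptide-free blank, using the buffer, concentrations and temperature of the routine assay.
2. Record nicotinamide release over a fixed interval and subtract the blank.
3. At both ends of that interval, mix an aliquot with an equal volume of 0.5% trifluoroacetic acid.
4. Determine acylated and deacylated peptide by reverse-phase HPLC or LC-MS against standards, correcting for the twofold dilution.
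5. For each substrate, calculate the coupling fraction, f = deacylated peptide formed / blank-corrected nicotinamide released.
6. Verify that the fall in substrate equals the rise in product and that the acetyl reaction gives f close to 1. A low acetyl value calls for a review of calibration and recovery. A satisfactory one does not justify using f = 1 for HMG.
7. Repeat at other times and peptide concentrations to establish that f is stable.
8. Report specific activity as f × nanomoles of nicotinamide per minute / milligrams of enzyme, stating f and the assay conditions.

If calibration must wait, use f ≈ 0.4 and mark the activity as an estimate. An apparent 15 nmol/min/mg would then become about 6 nmol/min/mg. This default has a narrow experimental basis and needs checking with the facility's own enzyme and peptide. It should not be extended untested to other sirtuins, other acyl groups or intact proteins. An assay that measures deacylated peptide directly requires no adjustment.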